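A microbiologist naturally assumes that bacteria remaining in a flow chamber are attached to it. Yet the gentle flow used for growth leaves settled cells and loose clumps behind. Unless flushed out, these are stained as biofilm, and a badly defective mutant looks only moderately impaired.

A chemist measuring the stiffness of an oil-water boundary can be similarly misled. Dense nanoparticles sink through the oil, probably because dissolved water makes them clump, and rest on a boundary that repels them. The instrument reports the sediment as an adsorbed film. In both cases, being present passes for being incorporated.

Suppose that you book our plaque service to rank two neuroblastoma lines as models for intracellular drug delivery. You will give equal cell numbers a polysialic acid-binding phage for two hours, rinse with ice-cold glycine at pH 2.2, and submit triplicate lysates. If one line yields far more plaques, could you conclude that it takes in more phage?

Our assay also counts everything recovered, and so credits the interior with anything left outside. Surface phage corresponds to the loose clumps and the sediment. A line that merely retains more on its membrane could win your ranking.

Unlike loose bacteria, this phage grips a receptor, so harder rinsing is no answer. Acid can leave it attached while damaging the cells, and proteases inactivate it only partly. We ask you to displace it with three five-minute incubations at 37 °C, each in fresh medium containing 1 mg/mL polysialic acid, followed by five PBS washes. For each line, submit lysed cells and identically treated unlysed cells. Check that the unlysed titer is a small fraction of the lysed one, subtract it, and rank the lines on the difference.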